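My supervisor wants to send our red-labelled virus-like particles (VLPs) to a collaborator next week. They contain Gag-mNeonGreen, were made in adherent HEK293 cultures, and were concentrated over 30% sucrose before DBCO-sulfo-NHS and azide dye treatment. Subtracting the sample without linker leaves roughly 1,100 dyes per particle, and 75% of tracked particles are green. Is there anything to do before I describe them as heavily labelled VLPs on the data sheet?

Yes, test whether the other quarter, probably extracellular vesicles, carries the signal. At 4,400 dyes each, they would explain everything. That is plausible, because vesicles can label intensely while most VLPs from the same cells stay undetectable in red.

Run a mock transfection on the same schedule and label its vesicles identically, at your mixture's vesicle concentration. If their load reaches about 4,400, your average provides no evidence of VLP labelling. Since mock vesicles are only a proxy, also image the shipment and quote the percentage of green particles that are red.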